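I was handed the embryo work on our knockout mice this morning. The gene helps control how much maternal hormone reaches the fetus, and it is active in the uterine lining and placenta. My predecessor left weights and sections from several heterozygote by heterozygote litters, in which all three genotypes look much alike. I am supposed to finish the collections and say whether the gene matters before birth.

Alike does not necessarily mean normal. Every fetus in those files grew in a heterozygous mother, among mutant placentas. If that slowed them all, wild types included, subtracting one sibling from another would give zero.

What I lack is a pregnancy with no mutant allele in it. I will book wild-type pairs from our colony, of matching age and parity, and mate them in the same weeks as fresh intercrosses for each stage.

That gives me two wild-type groups, which must stay apart. Null minus wild-type sibling tells me what the fetus's own genotype does. Wild-type sibling minus wild-type-bred fetus tells me what the cross does. Their sum is the full effect. Heterozygotes get their own column, and I will score everything coded.

The old litters can supply the between-litter variance for deciding how many dams I need. At each stage I will fit cross, genotype, sex and litter size, plus a random litter term.

There may be no shared effect in this line. If I find one, I will need reciprocal crosses or embryo transfer before blaming the mother.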